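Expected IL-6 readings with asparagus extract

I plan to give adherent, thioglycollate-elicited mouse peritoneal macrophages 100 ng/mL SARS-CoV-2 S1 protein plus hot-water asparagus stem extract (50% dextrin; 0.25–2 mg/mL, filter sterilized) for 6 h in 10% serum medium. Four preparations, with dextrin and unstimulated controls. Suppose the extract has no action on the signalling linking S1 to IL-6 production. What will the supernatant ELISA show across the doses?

The signal begins with S1 reaching the macrophages. Extract components could bind it and reduce stimulation without touching signalling, but this would require substantial sequestration in medium already containing several milligrams of serum protein per millilitre. A hot-water extract that is half dextrin gives little reason to expect that.

The cells must then make and secrete IL-6. Toxicity would lower output, but the top dose supplies only 1 mg/mL of asparagus solids, adds at most roughly 10 mOsm and acts for just six hours, so major cell loss is unlikely. Conversely, endotoxin passes through sterilising filters and could add IL-6 independently of S1. This is the most credible departure, since around a nanogram per millilitre can stimulate these cells, and dextrin controls would not reveal it. It depends on the batch, however, and nothing given indicates contamination. Extract-only wells would check it.

Secreted IL-6 then accumulates in the medium and is captured in the ELISA. Plant proteases should have been largely inactivated by hot extraction, serum buffers nonspecific binding, and sample dilution and washing remove colour and soluble interferents before detection. Appreciable loss here is unlikely, and can be checked by spiking IL-6 into top-dose medium.

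The expected result is therefore a flat dose response. IL-6 should be low in unstimulated wells, clearly raised by S1, and about equally raised at every extract dose from 0.25 to 2 mg/mL and in the S1 plus dextrin controls. Absolute concentrations will vary among the four preparations, but each should stay near 100% of its own S1-only value.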